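Dear student,

A response with input to spare can survive losing much of it. Immunologists see this when chloroquine reduces the molecules that display antigen on dendritic cells. T cells still respond normally to added peptide, probably because there is enough to saturate them anyway. Any readout at its limit can offer such false reassurance, which brings me to your proposal.

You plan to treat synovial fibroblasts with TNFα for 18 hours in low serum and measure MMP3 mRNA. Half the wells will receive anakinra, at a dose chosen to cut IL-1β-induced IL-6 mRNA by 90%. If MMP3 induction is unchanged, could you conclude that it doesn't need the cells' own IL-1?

You would be measuring the block on one response and trusting it for another, which might need only what remains. Residual IL-1 signaling would resemble the remaining display molecules, and MMP3 the satisfied T cell. You could then reject a real mediator.

For your fibroblasts this is only a suspicion. But in renal tubular cells, anakinra can lower one IL-1 target tenfold and leave another fully induced, probably because they saturate at very different doses. Please titrate IL-1β against MMP3 itself, down to baseline. Then look for a nontoxic anakinra concentration that nearly abolishes MMP3 induction by a fully inducing dose, one that covers likely endogenous exposure. With that control working alongside, an unchanged TNFα response supports independence from the IL-1 receptor. Without it, write that a contribution cannot be excluded.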